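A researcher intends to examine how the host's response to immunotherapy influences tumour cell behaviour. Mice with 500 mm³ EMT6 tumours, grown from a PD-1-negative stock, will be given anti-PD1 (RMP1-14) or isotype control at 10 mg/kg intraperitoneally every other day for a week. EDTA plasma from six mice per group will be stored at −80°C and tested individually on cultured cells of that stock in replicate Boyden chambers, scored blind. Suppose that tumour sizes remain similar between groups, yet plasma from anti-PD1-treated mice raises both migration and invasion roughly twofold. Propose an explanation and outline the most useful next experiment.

The tested cells never encounter the treated animal, so the activity must travel in its plasma. Similar tumour sizes make a simple difference in tumour burden unlikely, leaving either a response to treatment or the injected antibody itself.

Antibody carryover is certain at this dosing, plausibly at roughly hundreds of micrograms per millilitre before dilution. To cause the effect directly, however, it would need something on the tumour cells to act through. The assay uses the PD-1-negative stock, so the specific target is absent, and generic immunoglobulin or Fc effects should also occur with isotype plasma. An unexpected cross-reaction strong enough to double both readouts is unlikely.

EDTA also deserves consideration, because it can impair cation-dependent adhesion, and plasma can clot when diluted into calcium-containing medium. Both groups share the anticoagulant and dilution, though, so these effects could alter overall assay performance without readily producing a consistent treatment difference across individual mice.

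The likeliest explanation is that PD-1 blockade activates host immune cells, directly or through downstream myeloid and stromal responses, changing circulating cytokines and chemokines that promote tumour cell motility. IL-6 and CXCR2 ligands are reasonable candidates. The parallel rise in invasion could reflect increased motility alone, and neither result establishes increased metastasis in vivo.

The most useful next experiment is to profile the stored plasma with a cytokine panel, then neutralise or deplete the leading induced candidates in the same Boyden assay. Loss of the twofold advantage, together with its reproduction when the factor is added to control plasma at the measured concentration, would identify a mediator. Control plasma spiked with RMP1-14 is an inexpensive additional arm and should remain at baseline. Plasma from treated tumour-free or lymphocyte-deficient mice could subsequently establish whether the response requires the tumour or adaptive immunity.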